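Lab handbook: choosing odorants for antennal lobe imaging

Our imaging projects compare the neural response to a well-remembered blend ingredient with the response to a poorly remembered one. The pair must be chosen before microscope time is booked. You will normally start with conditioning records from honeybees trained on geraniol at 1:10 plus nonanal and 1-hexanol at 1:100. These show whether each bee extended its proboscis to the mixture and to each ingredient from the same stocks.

Base the choice on tests well below training strength. Extension is all or nothing, and a concentrated odour can elicit it from a weak memory. The existing records may therefore conceal the contrast you need, and simply equalising concentrations will not lift that ceiling.

1. Make up every ingredient at 1:1000, 1:100 and 1:10. This step matters most: expect differences at 1:1000, a tenth of the lowest training concentration.
2. Verify that separate bees can learn and discriminate each odorant at 1:1000. An undetected odour would otherwise look forgotten.
3. Run a pilot on your rig. These levels rest on limited evidence with hexane on filter paper, and mineral oil releases odours differently. If everything matches the mixture, dilute further. If everything fails, try an intermediate level.
4. Condition at least 30 bees per mixture, since some will drop out. Give three rewarded trials ten minutes apart and another the next morning.
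5. Test without reward from weakest to strongest, shuffling odorants within each level so that none always comes first. Later tests follow more training, so use separate groups per dilution if you must isolate concentration.
6. Reward the mixture between tests to limit extinction, feeding for just 0.5–1 second to keep bees hungry. Analyse those that continue responding to it, and record exclusions.
7. Repeat with each ingredient dominant and with equal ratios. An advantage caused by concentration should move with the dominant ingredient.
8. Run Cochran's Q, then McNemar tests against the mixture, because responses are paired. Use 0.05/k for k comparisons, or 0.0056 for nine. List proportions too, as nonsignificance does not demonstrate equality.
9. Select one ingredient that holds its response at the lowest level and one that loses it. Repeat the selection for any new mixture, since neither this ranking nor learning of single odorants reliably carries over.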